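Dear student,

Can an enzyme look busier than it is? Sirt4 strips chemical groups from peptides, and is often assayed by the breakdown of its cofactor. One peptide also provokes breakdown without being converted, so the assay overstates the product. A peptide-free blank misses this, because omitting the trigger stops the wanted and unwanted processes together.

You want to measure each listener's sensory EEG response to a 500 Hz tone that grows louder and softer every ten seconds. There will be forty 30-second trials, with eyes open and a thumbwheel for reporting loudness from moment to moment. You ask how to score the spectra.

Your stimulus also sets off two processes, and a readout covering both will overcount the one you want. Hearing is your productive reaction, and rating your side reaction. A silent baseline lacks both, so subtracting it would leave a harmonic sum inflated, perhaps mostly by the task.

What no enzyme could tell you is that rating adds power at 0.2 and 0.3 Hz but hardly any at 0.1 Hz. Begin by removing the short transients evoked by rising loudness. Then average log power across trials, and score the fundamental against the mean of the bins 0.033 Hz either side. Leave harmonics out unless they survive identical trials without rating. Sound may leave no fundamental after cleaning, so unless group scores exceed zero and phase coherence beats chance, report no reliable response.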